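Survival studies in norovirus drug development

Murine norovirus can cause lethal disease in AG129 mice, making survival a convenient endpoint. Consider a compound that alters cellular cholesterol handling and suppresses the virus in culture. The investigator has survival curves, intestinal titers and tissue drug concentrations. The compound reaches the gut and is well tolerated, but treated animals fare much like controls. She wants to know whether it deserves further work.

The answer depends on whether the drug can function in this host. AG129 mice have no receptors for type I or type II interferon. A compound acting on the cell may rely on those signals, and a cholesterol mechanism does not rule that out. Its benefit can then shrink to nothing despite ample exposure.

The deciding experiment uses marrow-derived macrophages from AG129 and wild-type animals. Infect them side by side, apply vehicle or nontoxic doses, and quantify viral RNA and infectious virus. Express inhibition as log10(vehicle titer / treated titer) separately for each strain, then test the genotype-by-treatment interaction. Wild-type controls must grow enough virus for a reduction to be visible.

Suppression restricted to wild-type cells leaves the survival result inconclusive and calls for testing in interferon-competent hosts. Suppression in both strains makes the failure more believable, while suppression in neither points to a cell-type-specific effect.

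Support for this reasoning is limited, and the strains differ at other genes. Use receptor blockade or background-matched knockouts before attributing a difference to interferon.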